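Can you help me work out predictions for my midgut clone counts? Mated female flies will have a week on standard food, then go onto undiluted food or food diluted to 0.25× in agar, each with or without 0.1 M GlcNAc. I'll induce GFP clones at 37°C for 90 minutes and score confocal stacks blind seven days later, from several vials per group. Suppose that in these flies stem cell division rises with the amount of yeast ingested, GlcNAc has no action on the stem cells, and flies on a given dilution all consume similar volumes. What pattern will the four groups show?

GlcNAc is a sugar that could encourage feeding, and extra yeast intake would enlarge clones without any direct action on stem cells. That requires supplemented flies to eat more, however, and you have specified similar volumes within each dilution, so their yeast intake is matched.

The groups should therefore form two pairs. Undiluted food will give more cells per clone at seven days, about equally with and without GlcNAc. Both 0.25× groups will have smaller clones, again similar to each other, so GlcNAc gives no rescue. Flies may eat somewhat more of the diluted food, narrowing the gap, but are unlikely to compensate fourfold. Expect a diet effect, with no GlcNAc effect or interaction.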